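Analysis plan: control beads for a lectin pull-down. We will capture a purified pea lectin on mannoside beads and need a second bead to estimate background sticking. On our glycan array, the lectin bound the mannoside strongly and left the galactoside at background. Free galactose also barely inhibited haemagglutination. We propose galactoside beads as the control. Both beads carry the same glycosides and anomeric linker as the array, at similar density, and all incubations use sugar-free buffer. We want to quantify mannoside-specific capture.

We will use the galactoside beads and subtract their signal in the usual way.

Negative array and inhibition results can mislead when the control is a free sugar. A separate pocket that buries the anomeric hydroxyl cannot accept a tethered sugar, and filling it need not displace a reporter, so only a direct solution measurement would test its affinity. Here, however, galactose is present only as the tethered glycoside already tested. Such a pocket could not bind our beads either, so calorimetry would not change the choice.

1. Incubate equal amounts of lectin with equal volumes of mannoside, galactoside and linker-only beads in three independent preparations.
2. Wash identically, elute in SDS sample buffer, and quantify lectin within the stain's linear range.
3. Check that the galactoside and linker-only beads give similar backgrounds.
4. Calculate specific capture as (lectin on mannoside beads − lectin on galactoside beads)/input lectin, and report the mean and spread.

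Our conclusion will concern the immobilised glycosides and make no claim about affinity for free galactose.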